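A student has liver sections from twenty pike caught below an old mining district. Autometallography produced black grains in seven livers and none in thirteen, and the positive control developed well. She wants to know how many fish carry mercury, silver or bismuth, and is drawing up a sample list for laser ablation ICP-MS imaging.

1. Which livers should she map?

She should map all twenty. The stain detects tiny amounts, but only of reactive inorganic deposits. Ablation also registers other forms, including methylmercury, so unstained livers may contain metal. How many do must be measured in pike.

2. Could mapping select livers for staining instead?

No, because stainable deposits can lie below the ablation detection limit.

3. If a stained liver maps silver, are its grains silver?

Silver is only a candidate. She should pretreat an adjacent section with potassium cyanide, following safety procedures, and restain. Vanishing grains support silver, and surviving grains suggest mercury or bismuth.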